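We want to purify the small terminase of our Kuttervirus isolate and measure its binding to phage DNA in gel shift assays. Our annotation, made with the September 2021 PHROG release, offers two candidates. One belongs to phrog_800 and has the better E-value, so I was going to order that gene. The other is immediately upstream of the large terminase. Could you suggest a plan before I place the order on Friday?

Plan on ordering the gene beside the large terminase. The phrog_800 protein is probably a deoxynucleoside kinase, and you could spend months optimizing binding assays on the wrong protein. Its better E-value shows only that it resembles its family closely, which cannot establish that the family was named correctly.

Before Friday, run both candidates' profiles against pdb70. Look for probability above 80%, an E-value below 1e-3 and an alignment spanning most of the protein. Expect deoxynucleoside kinase matches for phrog_800. Then examine its surroundings. In Kuttervirus it lies far from the terminase pair and is followed by thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase genes. See whether close relatives of your isolate share that arrangement.

If structure and neighborhood agree, relabel it "putative deoxynucleoside kinase", keeping the former name, release and evidence in your records. The other candidate still fills the essential packaging role. If they conflict, mark the function uncertain. The kinase assignment is computational, so establishing its activity and substrate would take an enzyme assay.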